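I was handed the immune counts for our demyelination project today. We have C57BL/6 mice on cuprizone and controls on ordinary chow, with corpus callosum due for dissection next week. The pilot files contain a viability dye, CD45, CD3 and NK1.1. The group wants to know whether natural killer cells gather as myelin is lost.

Most people would compare CD45+CD3−NK1.1+ counts and stop. But this tissue will be crowded with reactive microglia, and that gate never excludes them. In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive. Microglial Klrb1c, which encodes NK1.1, rises too, so I can't expect Fc block to cure it. A fuller gate wouldn't even prove I had more innate lymphoid cells.

I need to order CX3CR1, F4/80, CD11b, NKp46 and CD49b antibodies. I'll identify microglia and macrophages first on CD45 versus CX3CR1, then clear F4/80+ cells from the CD45-high CX3CR1− remainder. What is left and is CD3−NK1.1+NKp46+CD49b+ becomes my NK count, including CD11b+ cells, since mature NK cells express it. I'll also score NK1.1 in each myeloid population against its own background.

Findings vary between labs even in the ALS model, so cuprizone needs its own test. I'll backgate the simple gate and measure Klrb1c in sorted microglia. Meanwhile, I'll label the pilot plots by their markers and note that lineage is unresolved.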